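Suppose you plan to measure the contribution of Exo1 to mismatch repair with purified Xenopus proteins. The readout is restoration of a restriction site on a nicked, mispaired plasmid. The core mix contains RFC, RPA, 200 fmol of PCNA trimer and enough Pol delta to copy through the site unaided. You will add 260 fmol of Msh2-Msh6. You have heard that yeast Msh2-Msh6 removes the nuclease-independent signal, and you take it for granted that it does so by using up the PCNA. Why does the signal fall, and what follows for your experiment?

**Question 1. What happens in yeast, and is PCNA depletion the reason?**

Budding yeast Pol delta restores the site without a nuclease by displacing the nicked strand. A slight molar excess of Msh2-Msh6 over PCNA almost eliminates this product, and Exo1 or Rad27 brings product back. Strong suppression needs the interaction between Msh6 and PCNA but does not need mispair binding. Msh2-Msh6 may well be occupying a scarce supply of PCNA. That fits the behavior, but it is a hypothesis, and the binding requirement alone does not establish it.

**Question 2. How would you find out whether the frog proteins do the same?**

They might behave differently, but 1.3 Msh2-Msh6 per trimer is a ratio that calls for a check. Leave out Exo1 and run three reactions:

1. Incubate the core mix alone.
2. Incubate the core with 260 fmol of Msh2-Msh6.
3. Repeat the second reaction with PCNA in clear excess, for example 1,500 fmol.

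Digest the DNA and run a gel. Product that is present in the first lane, lost in the second and recovered in the third confirms suppression. A small change in ratio makes a poor test, since some inhibition remains in yeast even at about 0.4 Msh2-Msh6 per trimer.

**Question 3. How should you then measure the contribution of Exo1?**

At your working PCNA level, run the core alone, with Msh2-Msh6, with Exo1, and with both. Record total cut DNA and mature product separately. A displacement flap slows the fragment that carries it, while the other fragment runs normally. Recovered yield and normal mobility do not prove mismatch recognition, so test any such claim with an Msh6 mutant that cannot bind mispairs.

If suppression occurs, subtracting the core lane removes a background that the reaction lacking Exo1 no longer has, and so understates Exo1. In that case, begin by calculating the complete reaction minus the Msh2-Msh6 reaction without Exo1.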